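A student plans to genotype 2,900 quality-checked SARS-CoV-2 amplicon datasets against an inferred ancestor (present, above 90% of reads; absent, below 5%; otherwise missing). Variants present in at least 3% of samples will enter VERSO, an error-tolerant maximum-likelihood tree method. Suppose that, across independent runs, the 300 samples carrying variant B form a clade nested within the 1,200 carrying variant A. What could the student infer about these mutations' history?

I picture a genome acquiring B. It starts as a minority within one host, then disappears or takes over, often through a narrow transmission bottleneck. Its descendants inherit B along with whatever it already carried.

Could the cutoffs misrepresent that? A sample caught midway is scored as missing, while established variants usually sit near 100% of reads. Reversing the order would require hundreds of samples with B alone to be miscalled or hidden. I find that unlikely in quality-checked data, with about 900 others carrying A without B.

I also wonder whether B arose repeatedly or moved by recombination, since the model favours single origins and can absorb conflicts as errors. Agreement between runs shows a stable search, but doesn't exclude this. Still, scattered origins should often place B among the 1,700 samples outside A's group. Finding all 300 within it argues against that, although repeats within the A lineage remain possible.

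I'd infer that A most likely arose first and B arose later in a genome already carrying A, taking the inferred ancestor as correct. That gives their order of descent, without establishing dates, who infected whom, a fitness advantage, or that B needed A.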